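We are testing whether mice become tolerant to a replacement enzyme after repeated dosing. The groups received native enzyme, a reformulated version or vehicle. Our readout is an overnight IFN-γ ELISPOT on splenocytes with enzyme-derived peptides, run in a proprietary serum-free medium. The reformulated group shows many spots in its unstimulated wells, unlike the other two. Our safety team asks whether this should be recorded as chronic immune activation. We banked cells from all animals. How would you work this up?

The usual approach is to treat unstimulated wells as a picture of the animal at harvest, and clean vehicle wells as proof that the reagents are inert. Its flaw is that vehicle mice were never primed. Serum-free media can contain albumin and other proteins, and one treatment may prime cells that respond to an ingredient. Only that group would then make spots, even if its cells had been resting in vivo.

The most useful test is to put the same cells into a medium without added protein.

1. Make up RPMI with glutamine at 2 mM, nonessential amino acids at 0.1 mM, and customary levels of sodium pyruvate and penicillin-streptomycin. Add no serum, albumin or serum replacement.
2. Thaw cells from all three groups and allocate half of each sample to RPMI and half to the proprietary medium. The latter controls for the effects of banking.
3. Resuspend cells, dilute peptides and top up wells in the allocated medium. Start at 400,000 cells per well.
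4. Set up no peptide, irrelevant peptide and enzyme peptide in both media, starting at 20 µg/mL, plus a positive control. Stop within 24 hours, since protein-free RPMI may not sustain longer cultures.
5. Tabulate each animal's background and its enzyme-peptide minus no-peptide count in each medium.

When background reappears in the proprietary product but falls away in RPMI with the enzyme response preserved, record it as medium-dependent and assess all groups in RPMI. This also matters for your tolerance question, because subtracting cells that respond to both medium and peptide could make a responsive mouse look tolerant. When both signals fall away, inspect viability and the positive control. When background remains in both media, chronic activation is more plausible but needs independent evidence.

Support for this artifact is narrow and comes from peptide immunization, so it may not apply to your enzyme. Until the comparison is done, give the safety team the counts with their cause marked as undetermined.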